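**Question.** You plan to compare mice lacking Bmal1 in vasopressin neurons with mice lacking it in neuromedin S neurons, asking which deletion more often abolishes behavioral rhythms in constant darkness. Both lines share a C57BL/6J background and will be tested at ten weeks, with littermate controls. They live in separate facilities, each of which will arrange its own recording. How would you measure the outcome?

**Model answer.** Strain differences would ordinarily be a concern, but the backgrounds match.

Each group, however, could end up with its own measuring procedure. Borderline rhythms can pass one test and fail another, so a difference of method can masquerade as a difference of biology.

Both lines tend to retain weak home-cage rhythms while gradually losing wheel rhythms, after about 10–20 dark days in the vasopressin knockout. Whichever line was given wheels could look worse, and its neurons would wrongly be judged more essential.

Wheels should not be assumed to bring out a weak rhythm. I would require one protocol at both sites: four weeks of darkness, motion sensors on all cages, and groups with and without wheels for each genotype. This also checks whether the assays disagree locally, since the effect is unexplained and inconsistent across laboratories. I would apply chi-square periodograms to equal early and late windows, including the final week, confirm that controls pass, and compare the lines' rhythmic fractions only for the same assay and window.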